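A protein spectroscopist who sees only signals from floppy chains will naturally assume that the protein is unfolded. But folded molecules can stick together into particles so large that their cores vanish from the spectrum. Diluting the sample with a little detergent can reveal the structure again.

A microbiologist who sees growth at a high dose of a plant flavonol may likewise dismiss it, although a lower dose would inhibit the same bacteria. Clumping is a possible reason. In both fields, a weak response from a concentrated sample is mistaken for absence.

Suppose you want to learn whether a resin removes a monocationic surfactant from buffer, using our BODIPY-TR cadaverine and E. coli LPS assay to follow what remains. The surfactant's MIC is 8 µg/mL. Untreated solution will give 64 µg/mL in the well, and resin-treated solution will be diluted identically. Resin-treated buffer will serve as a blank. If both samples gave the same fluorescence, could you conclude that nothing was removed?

Your untreated sample is the concentrated, association-prone one, and its fluorescence may be as misleading as the missing peaks or the bacterial growth. When a curve rises and then falls, one reading can correspond to two very different concentrations. The resin could remove most of the surfactant, leave the signal unchanged, and be wrongly discarded.

So the conclusion would not follow. These surfactants can give a sizeable signal at a quarter of the MIC, then lose signal from about twice the MIC, probably through probe quenching in micelles shared with LPS. LPS-free controls can miss this. Don't borrow the spectroscopist's detergent, which could add more micelles.

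Dilute the untreated solution to give 1, 2, 4 and 8 µg/mL, and check that these standards rise throughout. Assay the treated solution in serial twofold dilutions, and estimate what remains only from dilutions that follow that rising curve and agree after correction for dilution.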